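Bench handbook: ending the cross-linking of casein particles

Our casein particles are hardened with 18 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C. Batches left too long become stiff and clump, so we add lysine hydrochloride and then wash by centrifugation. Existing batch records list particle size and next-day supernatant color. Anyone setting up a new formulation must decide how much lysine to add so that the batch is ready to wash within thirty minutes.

Choose the dose by measuring speed. Do not default to the biggest excess, because lysine hydrochloride supplies chloride mole for mole, and added salt appears to slow the reaction. A heavy dose can lag early yet look complete the next day.

1. Bring the lysine stock to pH 7.0, since pH differences would also alter the rate. Titrating free-base lysine with hydrochloric acid is no way around the salt, as it restores the chloride.

2. Make replicate tubes containing 20, 50, 100, 150 and 200 mM lysine under the batch's actual conditions. Omit particles, which scatter light, and confirm that the pH stays put.

3. Add tubes containing 50 mM lysine and 150 mM NaCl. These match the top dose in chloride, so a shift toward its curve points to salt. They cannot tell you whether chloride itself or ionic strength is responsible.

4. Measure baseline-corrected absorbance at 437 nm at five-minute intervals up to thirty minutes, and again at one and 24 hours. The early points show speed, and the last shows extent.

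5. Define A∞ as the late absorbance on which several high doses agree, and compute apparent conversion as X(t) = A(t)/A∞. Use this one reference throughout, because a low dose may level off before all the aldehyde has reacted.

6. Select the highest X within the time the particles tolerate, counting hardening and quenching together. Cross-linking continues during the quench, and even a good dose may reach only about three-quarters conversion in half an hour, so always wash.

7. Treat a real batch and verify that stiffness or morphology remains stable after washing. Where timing or toxicity matters, assay residual aldehyde and let that result overrule color, which misses colorless adducts.

A reasonable first guess is 50 mM, but the evidence for it is narrow. Repeat the series whenever the buffer, salt, amine, temperature or glutaraldehyde level changes.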